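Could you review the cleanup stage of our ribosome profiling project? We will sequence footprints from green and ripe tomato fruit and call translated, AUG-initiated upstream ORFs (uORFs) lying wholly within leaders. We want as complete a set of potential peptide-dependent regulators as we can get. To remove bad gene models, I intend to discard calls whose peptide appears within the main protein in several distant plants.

That last rule could cost you a regulator. The regulatory uORF of S-adenosylmethionine decarboxylase has fused protein records in distant species and looks fused in roughly a quarter of homologous transcripts. Starting from footprints does not alter those records. A proportional cutoff is workable here, although it has no demonstrated advantage over other filters.

Search each call against green-plant RefSeq transcripts with tBLASTx (E-values up to 2000), keeping those whose largest ORF matches your main ORF in frame (E below 0.1). Among at least ten transcripts, find the share with the uORF match inside that ORF, in any frame. Put aside calls reaching 0.3, after checking that known regulators pass in your release.

Next require peptide conservation across three or more orders. With one sequence per flowering-plant order, median pairwise Ka/Ks must be under 0.5 and significantly below a simulated null (q < 0.05).

Apparent fragments can pass too, so review protein entries and splice variants. Carry the survivors into your ripening analysis, marking widely fused or near-cutoff calls as undecided.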